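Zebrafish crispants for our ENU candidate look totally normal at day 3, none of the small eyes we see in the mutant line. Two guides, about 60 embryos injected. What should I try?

First check whether the guides cut, because normal crispants say little until you know that most alleles are disrupted. Amplify both targets from about eight injected embryos and two uninjected controls, then analyse Sanger traces with ICE or TIDE.

- If editing is below roughly 80%, switch to three or four synthetic guides against essential coding exons. Inject about 1 nL of Cas9 RNP at the early one-cell stage, and use a tyr guide in a separate group to check delivery by pigment loss.
- If editing is high, in-frame alleles or exon skipping may preserve function. Target a conserved domain or the exon carrying the ENU lesion, and measure eye diameter relative to body length through day 5, since mosaics can be subtle.
- If disruption is convincing and the eyes stay normal, the cause may be another linked ENU mutation. Genotype more mutants for recombinants and revisit the interval. A missense allele could also behave differently from a knockout, which can trigger genetic compensation.

In parallel, inject wild-type mRNA, starting around 50 to 200 pg, into a carrier incross and genotype after scoring. Rescue strongly supports the candidate, although failure could just reflect mRNA decay.

Raise some crispants now, too. For a recessive mutation, crossing founders to ENU carriers gives you a complementation test in nonmosaic embryos.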